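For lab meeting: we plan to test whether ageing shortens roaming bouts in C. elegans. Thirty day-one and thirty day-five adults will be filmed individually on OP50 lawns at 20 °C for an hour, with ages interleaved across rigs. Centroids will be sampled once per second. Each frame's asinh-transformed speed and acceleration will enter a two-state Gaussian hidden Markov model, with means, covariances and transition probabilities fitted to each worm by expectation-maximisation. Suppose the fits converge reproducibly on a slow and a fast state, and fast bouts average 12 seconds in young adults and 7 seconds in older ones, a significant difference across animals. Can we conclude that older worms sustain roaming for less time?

Your conclusion needs the difference to be due to age, the fast state to be roaming, and an exit from that state to mean the same thing in both groups. Interleaving deals with rig effects, testing across animals avoids treating frames as replicates, and reproducible convergence makes an unlucky optimisation unlikely. None of these establishes what the states represent.

Roaming is sustained, fairly straight travel, typically lasting tens of seconds to minutes, whereas dwelling involves slow movement with frequent reversals and turns. Your model sees speed and acceleration each second, with no information about direction. It also assumes that frames are independent given the state, so it can explain brief, correlated fluctuations in speed by switching states. Bouts of 7 to 12 seconds are on the timescale of individual runs between pauses and reversals, which occur within both roaming and dwelling. And because each worm has its own fit, even one that never roams will usually be given a fast state.

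Suppose a young worm roams for one minute, briefly slowing about every twelve seconds, while an older worm roams for two minutes but hesitates about every seven. Your model could cut both episodes at each slowdown and return just the result you describe, although the older worm roams twice as long. Since ageing makes locomotion slower and less regular, this is a realistic alternative, and it would be consistent enough across animals to be significant.

So you cannot yet conclude that older worms sustain roaming for less time. You have shorter fast-movement episodes, with a serious risk that they reflect interrupted locomotion. Reanalyse the existing tracks using speed and turning over windows of about ten seconds, with common state definitions that allow for older worms' lower speed, and check the resulting bouts against some videos scored blind to age before comparing durations.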